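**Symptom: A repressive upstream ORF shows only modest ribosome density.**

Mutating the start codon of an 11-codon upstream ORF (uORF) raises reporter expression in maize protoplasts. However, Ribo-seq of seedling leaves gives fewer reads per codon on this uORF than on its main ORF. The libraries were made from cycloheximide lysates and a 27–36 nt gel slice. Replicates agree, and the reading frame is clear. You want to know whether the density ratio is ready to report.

**Possible cause:** The slice excludes the 21–25 nt footprints of ribosomes with vacant A-sites, which persist in cycloheximide. These can concentrate near start codons and, on one lab's evidence, at stops and in leaders. A tiny uORF therefore probably loses proportionally more signal than its main ORF, without failing routine quality checks.

**Remedy:** Remake the libraries from about 20–38 nt. Verify that short reads are periodic and that, at stop codons, they share 5′ ends with long reads but finish about 8–12 nt earlier. For each ORF, calculate F = long reads ÷ (short + long reads). Multiply the long-only ratio by F(main ORF) ÷ F(uORF). Ribosome pairs need a separate 50–75 nt library from the disome fraction.

**If no material remains:** Report the ratio with its size window, noting that true relative occupancy is probably higher, though perhaps only slightly. Trimming start and stop peaks leaves any early-codon bias.

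**Caution:** Findings vary between labs, and the effect on uORFs is untested, so confirm it in your own material before blaming the slice.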